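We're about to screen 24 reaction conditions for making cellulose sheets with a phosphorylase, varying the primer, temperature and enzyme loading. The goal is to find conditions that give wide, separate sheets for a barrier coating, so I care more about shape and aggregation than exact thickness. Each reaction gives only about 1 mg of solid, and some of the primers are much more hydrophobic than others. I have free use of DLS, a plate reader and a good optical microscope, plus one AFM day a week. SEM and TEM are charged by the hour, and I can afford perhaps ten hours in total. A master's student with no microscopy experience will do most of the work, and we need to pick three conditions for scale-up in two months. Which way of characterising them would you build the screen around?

I'd build it around optical microscopy of the wet suspensions, with AFM to check the shortlist. It is quick to learn, uses microlitres and shows aggregation directly, whereas drying creates clumps and hydrophobic primers can change what sticks to an AFM support.

1. In weeks one and two, fix a protocol with identical mixing, about 0.1 mg/mL solids and a spacer under the coverslip. Use dark field or phase contrast, or Calcofluor White if you have fluorescence. Check a few samples by AFM, because very thin or submicron sheets can be missed optically. Use freshly cleaved mica throughout, since on graphite in liquid such sheets can look like soft, round blobs of plausible height. This may vary with the primer, so compare both supports on one hydrophobic batch first.
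2. In weeks three and four, photograph ten preset fields per condition and score width and clumping blind. Add plate reader turbidity before and after settling as a rough measure of dispersion.
3. In weeks five and six, examine the best six to eight by AFM to distinguish single sheets from stacks. Include any turbid samples that looked empty. Spend about five TEM hours, with an operator, on the finalists.
4. Use the last fortnight to remake the best candidates and cast small films on your real substrate, checking coverage by SEM.

Skip DLS for ranking, since it reports equivalent spheres and confuses wide sheets with aggregates. If the pilot shows that most sheets are too small to see, make AFM in air the main screen, at six to eight samples a day.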